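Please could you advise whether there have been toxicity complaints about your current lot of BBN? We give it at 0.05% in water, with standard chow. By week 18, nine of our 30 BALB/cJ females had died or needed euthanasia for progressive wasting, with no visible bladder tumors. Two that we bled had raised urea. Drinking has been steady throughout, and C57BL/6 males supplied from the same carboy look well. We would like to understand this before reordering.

I can't see supplier complaint records, so send the manufacturer your lot number and request those and the certificate of analysis. However, the likeliest cause is urothelial carcinoma of the renal pelvis or ureter. BALB/c females on this regimen are prone to it, often without bladder tumors. Obstruction could explain the raised urea, and the healthy C57BL/6 males argue against a bad lot.

This needs confirming, since direct kidney injury is also possible. Necropsy every case for hydronephrosis, and submit both kidneys, both entire ureters and bladder for histology even if they look normal, since tumors are often unilateral and easily missed. Include liver, lungs and heart.

With 30% lost, pause BBN in these females and involve your vet now, checking survivors' weight, urea and creatinine. Many probably have tumors already, so discuss harvesting now. Await pathology before reordering. If it shows upper tract tumors, switch to C57BL/6 males for bladder cancer, or keep these females as an upper tract model ending near week 17. Toxic injury would justify analyzing the solution and piloting a lower dose.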